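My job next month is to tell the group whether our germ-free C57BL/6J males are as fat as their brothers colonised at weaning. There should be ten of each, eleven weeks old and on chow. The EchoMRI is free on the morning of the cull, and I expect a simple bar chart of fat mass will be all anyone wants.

The natural move is to scan all twenty and compare the means. But matching means would not establish matching fatness. A germ-free mouse's fat reading falls unpredictably, by as much as half, once it is killed and its oversized caecum is taken out. The scanner probably mistakes some caecal contents for fat, though killing and opening the animal may contribute. Rescanning won't rescue me, because conventional mice read fatter after the same dissection.

I need fat on a balance, weighed blind. I'll weigh each mouse, then cut out and weigh the full caecum myself so that it can't betray the group. Our technician, given only a coded carcass, will weigh the interscapular brown, inguinal white and visceral white depots, cutting to the same landmarks every time.

I'll compare grams for each depot. Should body size differ, my first model will be depot mass = intercept + group effect + slope × size, with size taken as body weight minus caecum.

This samples only some of the fat, so my chart will show depot weights and be labelled as an index of adiposity.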